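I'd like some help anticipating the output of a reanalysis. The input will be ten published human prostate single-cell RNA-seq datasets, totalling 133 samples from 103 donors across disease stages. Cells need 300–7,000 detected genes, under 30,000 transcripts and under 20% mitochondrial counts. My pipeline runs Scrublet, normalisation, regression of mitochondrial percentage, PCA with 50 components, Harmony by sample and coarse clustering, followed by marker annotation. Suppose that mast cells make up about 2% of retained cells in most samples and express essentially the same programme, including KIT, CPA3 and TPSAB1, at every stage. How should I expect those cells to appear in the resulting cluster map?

Mast cells have a very distinctive transcriptome. CPA3 and TPSAB1 are abundant and nearly absent from other prostate cells, and together with KIT and the rest of the programme they should be well captured within 50 principal components. A frequency of 2% is ample, giving roughly 2,000 mast cells per 100,000 retained cells. Even coarse clustering usually separates a population that large when its members are almost exclusively one another's nearest neighbours.

With ten source studies, it is reasonable to ask whether differences in dissociation or library chemistry could split them into groups resembling subtypes or disease states. For that to happen, the technical differences remaining after correction would have to be strong enough to divide cells sharing the same dominant programme. Here, Harmony by sample also addresses study differences, because samples are nested within studies, and a distinct population present in most samples is the easiest kind to align. Some study-related shading may remain inside the group, but it is unlikely to create a boundary at coarse resolution. Disease stage gives no reason for a split either, since the programme is constant.

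You should expect one compact, well-separated mast cell cluster holding about 2% of all cells, readily annotated by KIT, CPA3 and TPSAB1, with cells from the different datasets, donors and stages intermingled within it.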